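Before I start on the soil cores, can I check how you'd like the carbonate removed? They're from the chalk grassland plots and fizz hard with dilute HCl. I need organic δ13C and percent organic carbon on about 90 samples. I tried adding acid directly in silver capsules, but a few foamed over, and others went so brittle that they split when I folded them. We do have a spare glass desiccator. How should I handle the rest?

Please use acid fumigation in the desiccator, which avoids the foaming. Weigh about 10 to 20 mg of finely ground, dry soil into open silver capsules and moisten with about 50 µL of water. Leave them over 100 mL of concentrated HCl in the fume hood for 24 hours, with no metal fittings. Dry at 60°C, then fold each inside a tin capsule to contain any splits. Calculate percent carbon from the weight before acidification.

Try your chalkiest few first, at 24 and 48 hours, with blanks. Matching δ13C and no fizz on an acidified spare suggest removal is complete, whereas leftover chalk raises δ13C.

If carbonate persists, treat weighed portions with 1 M HCl in tall glass tubes until fizzing stops, rinse, dry and reweigh to correct for mass loss. Rinsing loses some soluble carbon, so use one method for all 90.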